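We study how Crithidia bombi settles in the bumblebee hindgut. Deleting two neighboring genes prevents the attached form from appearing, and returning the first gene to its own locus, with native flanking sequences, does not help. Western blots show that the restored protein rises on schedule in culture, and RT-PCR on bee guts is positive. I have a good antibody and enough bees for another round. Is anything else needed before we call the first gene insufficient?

Most people would accept the blot and RT-PCR, but both can pass while the protein is undetectable in bees, because these organisms control expression mainly after transcription. Use your remaining bees to immunostain gut-derived add-back cells beside a line with the whole locus restored intact. Compare matching morphological stages, using the deletion for background. Call the gene insufficient only if its protein appears properly and the whole locus rescues. Otherwise, report that this construct did not rescue. If cells stall before the expressing stage, missing protein could either cause or reflect the stall.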